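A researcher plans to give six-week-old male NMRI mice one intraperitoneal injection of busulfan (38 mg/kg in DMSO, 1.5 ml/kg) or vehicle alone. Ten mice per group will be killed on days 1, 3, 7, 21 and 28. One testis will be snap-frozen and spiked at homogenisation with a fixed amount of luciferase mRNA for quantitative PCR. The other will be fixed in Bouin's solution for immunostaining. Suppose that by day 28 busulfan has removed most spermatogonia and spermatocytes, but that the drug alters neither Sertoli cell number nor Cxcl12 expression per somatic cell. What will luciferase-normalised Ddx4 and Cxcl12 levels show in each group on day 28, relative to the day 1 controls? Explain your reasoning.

Let's work out the denominator first. A fixed luciferase spike per whole testis shares the sample's extraction and reverse transcription losses, so our ratio measures transcripts per testis. Losing germ cells enriches Cxcl12 per microgram of RNA, but enriches the spike equally, and that cancels.

Reading this as expression per cell relies on a stable somatic population, as in an adult testis. Do six-week-old mice qualify? Their Sertoli cells have stopped dividing, although the testes are still growing somewhat. We might see controls drift upward by roughly tens of percent, mainly in Ddx4, which is small beside the depletion.

Could DMSO itself kill testicular cells? We are giving roughly 50 µl once, an ordinarily tolerated dose that is quickly diluted in body water. Substantial loss four weeks later is unlikely, and the vehicle group would reveal it.

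Relative to day 1 controls, we therefore expect day 28 vehicle testes to show similar or modestly higher Ddx4 and about unchanged Cxcl12. After busulfan, Ddx4 should fall steeply, with the remainder coming from surviving germ cells, including any round spermatids. Cxcl12 should stay near baseline and match the day 28 controls, even if its staining looks denser in the shrunken tubules.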